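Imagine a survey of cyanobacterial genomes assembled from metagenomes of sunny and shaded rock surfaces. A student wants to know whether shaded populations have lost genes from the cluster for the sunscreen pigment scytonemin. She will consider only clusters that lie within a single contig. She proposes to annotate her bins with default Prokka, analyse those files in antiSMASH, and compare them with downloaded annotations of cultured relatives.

**1. Would a blank in her gene table demonstrate a loss?**

No. Even on an unbroken contig, default Prokka suppresses a coding sequence that overlaps an RNA call, including a tRNA on the reverse strand. antiSMASH relies on the supplied features, so the gene goes unlisted while its DNA remains. Whether any of her bins are affected has to be checked.

**2. How should she produce the table?**

She should supply sequence alone for every bin and every cultured relative, for example with `antismash --taxon bacteria --genefinding-tool prodigal --output-dir bin07_out bin07.fa`. She then assigns equivalent genes using protein similarity and arrangement, and follows up each remaining blank with tblastn.

**3. Suppose this reveals a gene where Prokka shows only a tRNA, and relatives have close homologues at that spot. How is it scored?**

The tRNA could be authentic, or it could be a chance resemblance. Prokka would remove the gene in both cases, and the homologues support its presence. She should flag the overlap and count that population as retaining the gene.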